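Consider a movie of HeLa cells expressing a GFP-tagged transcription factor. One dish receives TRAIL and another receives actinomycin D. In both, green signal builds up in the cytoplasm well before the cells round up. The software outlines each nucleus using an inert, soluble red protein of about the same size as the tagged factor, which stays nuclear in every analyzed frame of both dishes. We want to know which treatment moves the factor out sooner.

A hasty verdict of leaky nuclei would get these movies wrong. That worry arises when a death stimulus might release nuclear proteins generally, and it is why we normally image a comparable protein under every treatment. But look at our red marker. It is soluble, it is similar in size, and it stays inside under both drugs. General leakage is not driving this shift.

So go ahead with the ordinary analysis. Subtract background, plot cytoplasmic green signal as a fraction of the total, and compare the times to half-maximal change across replicate dishes.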